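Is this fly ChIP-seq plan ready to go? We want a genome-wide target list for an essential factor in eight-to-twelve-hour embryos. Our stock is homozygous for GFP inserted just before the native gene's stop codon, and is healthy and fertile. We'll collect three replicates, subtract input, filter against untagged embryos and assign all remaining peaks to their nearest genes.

People will ask whether the tag cripples the protein, but healthy homozygotes for an essential gene answer that.

Your design does resemble one in which the tagged sample has more of certain DNA, and a score that scales with quantity can present that surplus as enrichment. When the factor comes from a BAC, dubious peaks can gather throughout the clone's source interval despite both controls, probably because of the extra copies. There you would drop the interval and restore peaks only with independent support, such as the motif.

That takes an added piece of genome, however. Your GFP is in the endogenous gene, so the locus and its neighbours have the same copy number in both stocks. Go ahead, and treat peaks near the factor's gene like any others.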